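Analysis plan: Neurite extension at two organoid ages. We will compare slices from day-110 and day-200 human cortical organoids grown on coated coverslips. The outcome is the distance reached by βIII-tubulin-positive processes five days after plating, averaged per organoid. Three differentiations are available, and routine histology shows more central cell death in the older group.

Both groups will remain intact until plating day, and slices will be plated after 1–3 hours of recovery. We will not section early to limit cell death, because days of floating can prevent attachment and eliminate the measurement. Slices with healthy rims will be eligible even when hollow, since necrotic centres tend to detach and leave rings that sprout. We will report the cutting-to-plating interval and fraction attached for each age. As support for this timing is only qualitative, any longer interval must first be checked against same-day slices from that differentiation.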